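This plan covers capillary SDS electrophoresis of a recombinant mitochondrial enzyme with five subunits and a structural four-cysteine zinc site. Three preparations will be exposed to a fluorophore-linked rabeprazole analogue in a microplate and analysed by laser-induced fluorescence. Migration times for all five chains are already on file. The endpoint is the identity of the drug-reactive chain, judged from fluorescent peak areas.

Peak assignments will rely on wells containing N-ethylmaleimide (NEM) before the probe arrives. Otherwise, unblocked cysteines can displace the disulfide-bound dye or carry it onto another chain. Neither high resolution nor subsequent alkylation recovers its origin. NEM disables those cysteines, while the metal's ligands are mostly preserved and remain probe-reactive.

Each well will receive equal volumes of 0.2 mg/mL enzyme and fresh 40 mM NEM in pH 7.5 buffer containing neither reductant nor chelator. Ten minutes later, a third equal volume of 3 µM probe will be added. Labelling will last 2.5 minutes at room temperature and end with non-reducing SDS buffer. Starts will be staggered so that samples do not queue for injection.

The rationale comes from sparse gel evidence, so a pilot at 0, 1, 10 and 50 mM NEM will set the final dose as the lowest producing a narrow, selective peak. An accepted peak must vanish on reduction and be missing with the thioether control. Migration standards will also receive NEM. Areas will not be converted to occupancy, because NEM can inactivate some sites.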